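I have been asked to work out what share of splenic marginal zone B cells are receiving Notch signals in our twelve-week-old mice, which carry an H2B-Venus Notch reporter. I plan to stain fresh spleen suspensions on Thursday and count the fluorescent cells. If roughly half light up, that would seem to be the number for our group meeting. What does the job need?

Each Venus reading comes from how much tagged histone a cell has made, less what it has shared between daughters or otherwise lost. That is several steps removed from the receptor. In these mice, about half of marginal zone B cells are dim despite high levels of the Notch target Hes1, so my simple count would write off many target-expressing cells.

Could I just blame proliferation? The dim cells are more often Ki-67-positive, but they also hold more Irf4 and Blimp1. And in LPS culture, cells further toward plasma cells are more often dim at the same division number. Any culture follow-up will need matching for both division and stage.

For fresh spleen, what I most need is Hes1 itself. Other pathways regulate it too, so I will call it target expression rather than proof of ongoing signaling.

On Thursday I will fix in 2% paraformaldehyde for 10 minutes at room temperature, permeabilize in ice-cold 100% methanol for 10 minutes, and stain for an hour at room temperature. From the CD21-high, CD23-low gate, I will present the Venus-low percentage, the bright-peak median, and Hes1 in both fractions.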